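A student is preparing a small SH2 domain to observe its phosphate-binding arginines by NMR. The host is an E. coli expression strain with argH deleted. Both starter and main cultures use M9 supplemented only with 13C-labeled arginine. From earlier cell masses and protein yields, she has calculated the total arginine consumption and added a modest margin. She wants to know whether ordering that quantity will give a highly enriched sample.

The labeled fraction is F = L/(L + U), where L and U are the supplied and cell-made arginine entering protein. In ordinary E. coli, U persists despite feedback inhibition, so F rises sigmoidally, staying low to about 40 mg/L and exceeding 85% at 80–120 mg/L. That threshold varies between labs and needs checking where it applies.

Here, deleting argH blocks the last step of arginine synthesis. Thus U = 0 and F is essentially 1. A shortage would reduce yield without diluting the label. She should order the calculated quantity and confirm enrichment as usual.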